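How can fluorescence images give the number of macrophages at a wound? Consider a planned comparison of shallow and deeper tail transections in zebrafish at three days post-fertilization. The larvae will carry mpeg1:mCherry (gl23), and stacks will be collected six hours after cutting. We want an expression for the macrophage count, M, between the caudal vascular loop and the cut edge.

Start with the sources of red signal. Macrophages carry the label, but so do some neutrophils. Calling the latter number D gives

red total = M + D.

One measurement cannot determine two unknowns, so add the green neutrophil reporter mpx:GFP (i114). The red neutrophils now appear evenly filled with both colors. Let R and G be the red-only and green-only counts. Then

M = (R + D) − D = R, and neutrophils = G + D.

This step assumes that colors are assigned to the correct cells. To secure that, set thresholds and check bleed-through in single-transgenic siblings, separate overlaps in individual slices, and keep red cells bearing only green inclusions in R.

The relative error from using red alone is

[(R + D) − R]/R = D/R.

At a six-hour tail wound, D/(R + G + D) is roughly 1/7, so D is roughly (R + G)/6. The overcount is therefore about (1 + G/R)/6, which exceeds a sixth whenever green-only cells are present.

Measure all three classes for each cut depth, and compare the depths using R.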